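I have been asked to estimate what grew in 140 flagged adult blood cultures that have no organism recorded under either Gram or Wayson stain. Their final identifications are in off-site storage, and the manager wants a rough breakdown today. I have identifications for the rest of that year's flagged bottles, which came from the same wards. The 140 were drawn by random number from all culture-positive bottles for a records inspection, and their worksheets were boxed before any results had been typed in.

Most people would start by applying the year's overall isolate mix to these bottles. Before I do that, I should ask how they came to be in this set.

That shortcut fails when bottles are selected because someone examined both smears and saw nothing. Staphylococci rarely escape two stains, while yeasts do so much more often, so the leftovers can be rich in Candida albicans even where it is uncommon. For such a set, I would need each group's miss rate at each stain.

These bottles, however, were picked by random number. Their stain fields are empty because the worksheets left before data entry, and an easily seen staphylococcus had the same chance of being picked as a sparse yeast. Nothing here sorted organisms by visibility, so the ordinary mix is the right estimate.

I will take each group's frequency among the year's other culture-positive bottles and multiply it by 140. The manager can have those counts today, with a note that the rarer groups will be the least certain in proportion to their size.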